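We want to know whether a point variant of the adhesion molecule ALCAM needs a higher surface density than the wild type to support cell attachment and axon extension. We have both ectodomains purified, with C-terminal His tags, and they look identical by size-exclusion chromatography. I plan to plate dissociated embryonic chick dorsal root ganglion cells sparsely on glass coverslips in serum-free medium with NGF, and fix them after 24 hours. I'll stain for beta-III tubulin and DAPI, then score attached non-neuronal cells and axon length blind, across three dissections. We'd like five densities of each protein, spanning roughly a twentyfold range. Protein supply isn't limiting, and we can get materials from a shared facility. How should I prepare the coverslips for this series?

Your comparison depends on the horizontal axis meaning the same thing for both proteins, so let us start there. The customary preparation is to coat glass with polylysine or nitrocellulose and adsorb five dilutions of each ectodomain. That would probably give tidy curves, but if the variant's curve shifted, would you know why?

Gross misfolding or aggregation is an unlikely explanation, given the matching chromatography. Scoring bias is covered by blinding, and sparse plating limits axons growing over other cells. Serum-free medium removes the main source of competing adhesive proteins.

The coating itself is harder to dismiss. Concentration in the drop does not translate proportionally into density on glass, and one substitution can change how much protein sticks or which way it faces without changing its size. An adhesive undercoat also supports cells by itself, just where you hope to see a threshold. You could therefore mistake a difference in adsorption for a difference in function.

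We want the surface to set the density, with both proteins held by their C-terminal tags so that they face outward, as on a cell. A fluid nickel-chelating bilayer would orient them, but cells could gather the mobile molecules and erase your imposed density. Fixed anchors on a nonadhesive background avoid that. Gold dots about five nanometres wide have room for roughly one ectodomain each, and since density falls with the square of spacing, a four- to fivefold range of spacings gives your twentyfold series.

I would ask the facility for gold nanodot coverslips, made by block copolymer micelle lithography, at spacings of about 30, 45, 65, 95 and 135 nanometres. Passivate the intervening glass with PEG-silane, functionalize the dots with thiol-NTA and nickel, and load each protein at the same saturating concentration before rinsing. Because occupancy may be incomplete and His tags can let go, measure bound protein on sister coverslips before and after 24 hours in medium. Also include protein-free patterns to confirm that cells fail to attach. I am fairly confident this will give a fair comparison, although the threshold could lie outside this first range.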